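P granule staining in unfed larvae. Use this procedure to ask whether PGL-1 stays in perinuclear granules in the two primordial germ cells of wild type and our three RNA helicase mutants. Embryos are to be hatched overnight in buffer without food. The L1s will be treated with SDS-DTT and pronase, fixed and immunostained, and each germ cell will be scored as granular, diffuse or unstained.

1. Pilot all four genotypes blind, in duplicate on two days. The wild-type time may leave a mutant unstained, because strains appear to need about 7 to 30 minutes, although this rests on anecdote.
2. Match pellets for age and size, at 40 µL or less. Larger ones give the impression of digesting faster.
3. Apply SDS-DTT for 2 minutes, then 15 mg/mL pronase E at room temperature, shearing through a 25-gauge needle. Keep reagents and shearing constant so that times are comparable.
4. View 1–2 µL under the dissecting microscope every few minutes, starting before minute 7 to catch fast strains.
5. As fragments and single cells (dust at 100x) begin increasing, stop that tube with 900 µL of L15-FBS per 100 µL of pronase. This endpoint gives stainable larvae, though it has no proven edge over a timer.
6. Check that a control antibody reaches internal cells, since an unstained germ cell otherwise means little.
7. Adopt one spot-checked time if all pilots agree. If strains or duplicates disagree, follow every tube individually.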